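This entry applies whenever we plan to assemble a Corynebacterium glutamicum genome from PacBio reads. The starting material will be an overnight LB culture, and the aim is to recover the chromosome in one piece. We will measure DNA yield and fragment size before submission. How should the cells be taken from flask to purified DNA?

Long reads need long DNA, and physical lysis can shear it below roughly 10 kb. Although C. glutamicum lacks yeast glucan, the Zymolyase recipe below gives DNA good enough for a single scaffold from isolate BRC-JBEI 1.1.2.

1. Pellet 25 ml of saturated LB culture, the growth condition in which the recipe is proven.
2. Resuspend in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80 and 1 mg/ml RNase A, with 30 units of Zymolyase 100T. Include everything, because the enzyme's contribution is unsettled and other detergent methods can fail to release DNA.
3. Incubate at 50°C for 30 minutes, then at 37°C for 3 hours, mixing occasionally. Look for viscosity, which signals released DNA.
4. Extract with phenol:chloroform:isoamyl alcohol to remove protein, and precipitate with isopropanol to recover the DNA.
5. Check yield by fluorometry and size on a gel, expecting around 20 kb. For another strain, pilot these steps first, then submit DNA that meets the facility's requirements.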